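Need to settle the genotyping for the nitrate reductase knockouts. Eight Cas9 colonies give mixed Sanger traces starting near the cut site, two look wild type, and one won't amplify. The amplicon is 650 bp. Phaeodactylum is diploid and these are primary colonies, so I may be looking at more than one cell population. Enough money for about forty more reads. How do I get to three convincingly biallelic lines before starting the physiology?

Subclone before spending more reads. A mixed trace from a primary colony could mean two different alleles, several cell populations or both, so I can't call any of these biallelic yet.

First I'll run the eight existing traces through TIDE or ICE against wild type and choose the four or five with the least intact sequence and the most frameshifts. Disperse those well, plate for single colonies and pick about eight from each after two to three weeks. Everything needs to grow on ammonium, around 0.5 to 0.9 mM, because nitrate alone would select against the knockouts I want.

Next comes a cheap screen. Wash the subclones and grow them in parallel on nitrate and ammonium, with wild type alongside and a second transfer to exhaust stored nitrogen. Those growing only on ammonium get priority. Running their 650 bp products on a gel will also reveal larger indels.

I'll spend about twenty reads on one direction from twenty subclones, six on reverse reads of the best, and keep fourteen for resolving alleles. Two overlapping sequences at roughly equal proportions are expected from a clone with two different indels. If deconvolution is ambiguous, I'll clone the product and sequence six or so plasmids. Three or more alleles means another round of subcloning.

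A single clean mutant trace needs care, since it could be homozygous or hide a large deletion on the other copy. A 2 to 4 kb PCR helps, and retained heterozygous SNPs in the same amplicon would show that both copies amplified. The colony that won't amplify stays as a reserve, pending that longer PCR and a control locus. The two apparent wild types get no more reads.

For physiology, I want three lines from different primary colonies, each with two disruptive alleles accounted for, no wild-type signal and no growth on nitrate. If Cas9 is episomal, I'll cure it off selection before banking them.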